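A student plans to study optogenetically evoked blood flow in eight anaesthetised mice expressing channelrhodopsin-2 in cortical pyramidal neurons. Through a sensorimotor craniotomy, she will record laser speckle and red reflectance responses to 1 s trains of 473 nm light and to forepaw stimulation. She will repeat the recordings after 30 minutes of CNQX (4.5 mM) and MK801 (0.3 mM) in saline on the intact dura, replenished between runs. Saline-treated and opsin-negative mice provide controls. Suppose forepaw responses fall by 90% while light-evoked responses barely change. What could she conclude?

CNQX blocks AMPA and kainate receptors, and MK801 blocks NMDA receptors. Forepaw input needs these receptors to excite the cortex, whereas channelrhodopsin depolarises pyramidal neurons directly.

Surface application produces a concentration gradient, so might unblocked deep synapses sustain the light response? The applied concentrations are tens to hundreds of times those needed in slices, they are replenished, and mouse cortex is only about a millimetre thick. More decisively, forepaw input arrives mainly in layer 4 and also deeper, so its 90% loss shows effective blockade well below the surface. Blue light and the imaging are both weighted towards the upper layers, where blockade is strongest. A surviving deep remnant is therefore an implausible source of an almost undiminished response.

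Provided saline-treated mice remain stable and opsin-negative mice show negligible light responses, she can conclude that directly activating pyramidal neurons raises local blood flow largely independently of ionotropic glutamatergic transmission, while the sensory response depends on it. Metabotropic signalling, potassium release and prostaglandins remain candidate mediators.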